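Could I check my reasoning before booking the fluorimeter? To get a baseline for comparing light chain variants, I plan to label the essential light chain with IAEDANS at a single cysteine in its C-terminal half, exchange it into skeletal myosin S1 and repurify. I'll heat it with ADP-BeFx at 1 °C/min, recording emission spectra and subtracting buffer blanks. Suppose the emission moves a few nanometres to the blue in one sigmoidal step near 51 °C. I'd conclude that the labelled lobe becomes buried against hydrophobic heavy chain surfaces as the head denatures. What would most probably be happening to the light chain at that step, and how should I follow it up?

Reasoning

A blue shift tells me that the dye's surroundings have become less polar or less able to relax around it, but it does not tell me which protein supplies those surroundings. A cooperative step near 51 °C is plausible for denaturation within nucleotide-stabilised S1, so I accept that something structural is happening. Ordinary temperature effects on the dye should be gradual. Scattering from aggregates would survive buffer subtraction, although the large Stokes shift of AEDANS makes that a smaller worry.

What should the light chain do as the head denatures? Its C-terminal lobe already grips a hydrophobic face of the heavy chain's IQ helix in native S1. Unfolding and aggregation of the heavy chain should destroy that binding site. The light chain itself is small, acidic and very soluble, and myosin light chains tend to be released on heating while the heavy chains aggregate. That makes me doubt increased burial against the heavy chain.

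Could release give a blue shift, though? I think it could. The freed lobe has its own hydrophobic residues, and as it closes or partly unfolds, the dye could pack against them. A few nanometres requires only a modest change. Trapping in aggregates could give the same spectrum, so I need to find out where the labelled chain ends up.

My expectation, held with moderate confidence, is that the step marks dissociation of the light chain, which stays largely soluble while the dye reports its own altered conformation. I would book the fluorimeter with two additions. First, heat aliquots to just below and above the step, pellet the aggregates, and compare supernatant and pellet on a fluorescence-imaged, protein-stained gel. Second, run free labelled light chain through the identical ramp. If the label stays soluble as the heavy chain pellets, and the two spectra converge above the step, I would compare variants in terms of their release temperature.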